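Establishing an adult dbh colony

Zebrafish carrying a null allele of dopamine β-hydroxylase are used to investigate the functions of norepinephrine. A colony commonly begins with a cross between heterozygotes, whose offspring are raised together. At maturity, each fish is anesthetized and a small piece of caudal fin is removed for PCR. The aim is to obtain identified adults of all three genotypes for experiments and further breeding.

The choice that matters most is the anesthetic concentration. Although homozygotes grow up normally, as adults they are often killed by the customary 0.16 mg/ml tricaine. They survive 0.08 mg/ml. Because genotype is learned only after clipping, the entire group must receive the lower concentration from the outset. Reducing it after a death sacrifices the animals being sought, and early successes prove little when three fish in four are not homozygous mutants.

Dilute 4 ml of buffered 4 mg/ml stock to 200 ml with system water. Immerse fish singly and expect slow induction. Clip when balance and the tail-pinch response are lost but breathing remains regular. If a fish stays responsive, let it recover unclipped and consult the veterinarian, since intermediate doses are not known to be safe. Watch each recovery in fresh water, and inspect again that evening and the following morning.

The half dose is a working value from a single laboratory, so record any deaths by genotype. Propagate the colony through heterozygotes, as homozygotes sometimes die during or soon after spawning.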